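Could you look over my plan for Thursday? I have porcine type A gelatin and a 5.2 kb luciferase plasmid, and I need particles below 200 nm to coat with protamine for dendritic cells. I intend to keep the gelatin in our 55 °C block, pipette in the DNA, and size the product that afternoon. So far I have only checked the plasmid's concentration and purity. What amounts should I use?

Change the temperature before worrying about amounts. Adding DNA in that block is likely to give a broad mixture of particles over twice the size you could otherwise get.

1. Dissolve the gelatin at 55 °C in purified water near pH 6, without salt. Then let it and your 100 µg/mL plasmid settle at 37 °C.
2. Prepare gelatin dilutions from 2 to 10 mg/mL, covering mass ratios of 20:1 to 100:1. Still at 37 °C, add an equal volume of DNA to each and vortex at full speed for one minute.
3. Measure size, polydispersity index (PDI) and zeta potential. Pick a slightly charged preparation of 150–200 nm with a PDI around 0.2. Use only a ratio you have measured, because neutral particles can clump between two good ratios.
4. Before adding protamine, run four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes. At this stage heat stabilizes the particles, so you need no crosslinker.

Support for cycling is limited, so compare cycled and uncycled particle counts by nanoparticle tracking before and after four hours in 37 °C medium.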